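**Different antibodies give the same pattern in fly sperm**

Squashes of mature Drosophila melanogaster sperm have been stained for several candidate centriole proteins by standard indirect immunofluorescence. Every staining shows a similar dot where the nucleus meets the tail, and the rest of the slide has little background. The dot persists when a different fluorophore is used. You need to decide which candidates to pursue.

**Likely cause.** Such dots arise when goat or donkey IgG secondaries attach to the centriolar region independently of the primary. Most do so in mature sperm, so exchanging one for another seldom helps. Agreement with a centriole marker does not exclude this.

**Diagnosis.** Omit the primary and inspect seminal vesicle sperm, leaving incubation and microscope settings unchanged. Do not judge from spermatocytes or early spermatids, which may stay dark regardless.

**Remedy.**

1. Replace the secondary with a VHH nanobody or a chicken IgY conjugate. Read the host species on the vial, because donkey anti-chicken is mammalian IgG too. Chicken primaries need direct labeling or an anti-IgY VHH.
2. Repeat the diagnostic slide and select a dilution that gives no dot, as only a few replacements have been tried. Check direct conjugates against nonimmune IgY of equal concentration and dye load.
3. Restain the candidates, pairing mammalian primaries with matched nonimmune IgG.
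4. Verify those still positive using target-deficient sperm or a fluorescent fusion.

**Scope.** This problem is no reason to abandon IgG in other tissues or species.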